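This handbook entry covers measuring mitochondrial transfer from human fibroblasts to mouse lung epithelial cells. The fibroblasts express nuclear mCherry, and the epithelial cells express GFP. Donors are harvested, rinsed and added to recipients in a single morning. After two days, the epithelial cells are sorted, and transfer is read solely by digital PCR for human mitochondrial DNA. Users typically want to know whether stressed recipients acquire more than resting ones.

1. Identify what reports transfer, because that sets the schedule. When the reporter is MitoTracker, donors need about 24 hours in dye-free medium, since dye escaping after the rinses can label recipient mitochondria. Here the reporter is the donors' own mitochondrial DNA and no stain is applied, so same-morning mixing is correct.

2. Harvest, rinse and count the fibroblasts, then add them directly to recipients at 1:1. A fixed ratio keeps stressed and resting cultures comparable.

3. Keep some recipients without donors. They show whether the human assay gives any signal from mouse material.

4. After two days, sort live, single, GFP-positive, mCherry-negative cells. Strict gating matters because one stray fibroblast carries many mitochondrial genomes.

5. Measure human mitochondrial DNA alongside a mouse nuclear target and a human nuclear target. The mouse target normalizes for recipient input, while the human nuclear target reveals contaminating donors.

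6. Compare normalized copy numbers across independent cultures. Confirm important findings by imaging, because PCR cannot distinguish internalized mitochondria from material stuck to the cell surface.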